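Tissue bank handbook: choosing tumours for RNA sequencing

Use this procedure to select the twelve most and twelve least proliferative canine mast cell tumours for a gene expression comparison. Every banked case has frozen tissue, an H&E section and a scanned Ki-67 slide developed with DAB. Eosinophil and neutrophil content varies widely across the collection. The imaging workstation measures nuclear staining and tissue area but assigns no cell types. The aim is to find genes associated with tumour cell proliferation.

Select cases by the density of strongly stained nuclei. Granulocytes frequently take on a light, nonspecific brown, so ranking by all positives, whether as a percentage or per area, can fill the high group with inflamed tumours. Sequencing would then present leukocyte genes as proliferation genes.

1. Delineate the full tumour and subtract ulcerated tissue, adnexa, large vessels and lymphoid aggregates. These contain labelled cells unrelated to tumour growth.

2. Estimate inflammatory cells per 100 tumour cells on H&E. Fewer than one is negligible, one to ten is mild and more than ten is marked. This identifies the doubtful scores.

3. Read average DAB within each nuclear centre to reduce signal from edges and background.

4. Assign provisional intensity classes so that faint staining can be separated. On a 0–255 scale where lower means darker, use under 70 for strong, 70–120 for moderate, 120–170 for weak and over 170 for negative. With OD = log10(255/value), strong is above about 0.56, though programs differ.

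5. Calibrate on inflamed bank cases, because selection depends chiefly on this boundary. Identifiable granulocytes should fall short of strong, while distinctly labelled mast cell nuclei should qualify. Check each staining protocol and scanner before fixing it. If granulocytes are unstained, they dilute percentages instead, and this restriction adds less.

6. Rank cases by strong count divided by tumour area in mm². Archive all classes and percent positive, since the ranking overlooks lightly stained cycling cells.

7. Verify shortlisted cases using manual counts and overlays of granulocyte-rich fields. Label markedly inflamed cases unreliable, then repeat the selection and later expression analysis without them to see what depends on their inclusion.

8. Where possible, double label a few candidates for KIT and Ki-67 before using frozen tissue. Intensity appears to reduce the bias, but it has not been shown to identify tumour cells specifically.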